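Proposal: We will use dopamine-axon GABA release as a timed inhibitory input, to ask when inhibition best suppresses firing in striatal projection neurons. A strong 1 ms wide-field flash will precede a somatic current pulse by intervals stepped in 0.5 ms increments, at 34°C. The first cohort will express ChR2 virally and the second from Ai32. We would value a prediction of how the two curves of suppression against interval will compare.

Review: The intervals are counted from a command, although the cell responds to an arrival. When the journey between them lengthens by a fixed amount, a timing curve slides along its axis. The curve blurs only when that journey varies between trials.

The command here is the flash, and inhibition can arrive later with Ai32, probably because of lower opsin levels. The second cohort should thus need an earlier flash. Expecting a blurred curve as well might lead you to coarsen the steps and discard usable resolution, while merging the cohorts would create blur artificially.

At this direct connection, strong flashes give reporter currents that can be delayed yet are not detectably more jittery. I predict a shifted curve with no appreciable extra smearing from onset variation, though its depth will also depend on current size. Keep the 0.5 ms steps. In voltage-clamp pilots, measure single-sweep onsets for each route and confirm that both standard deviations are small. Then advance the Ai32 flash by the difference in mean latency.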